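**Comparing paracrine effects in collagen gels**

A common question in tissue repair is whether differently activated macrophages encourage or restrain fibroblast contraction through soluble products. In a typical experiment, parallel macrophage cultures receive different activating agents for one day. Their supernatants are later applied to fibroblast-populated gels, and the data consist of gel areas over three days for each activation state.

A supernatant records only what accumulated since the last medium change. Because M1 cells secrete TNF-α, IL-1β and IL-18 mainly at the outset, washing away activators at 24 hours can also erase the contrast between states. Skipping the wash leaves activators that have their own effects on contraction.

The solution is to separate secretions from activators by making a defined medium. Begin by profiling supernatants from 0–24 and 24–48 hours in three or more batches, covering the cytokines above, IL-8, IL-12, MCP-1, TGF-β and the activating cytokines. Evidence across cell types is sparse, and the later supernatant may serve wherever its profile stays distinctive. Elsewhere, supplement fresh medium with recombinant factors at each state's mean early concentrations, withholding the activators.

Validate this defined medium by adding back activators previously incubated for 24 hours without cells. The combination should approximate the original early supernatant's effect on gels. Include untreated and activator-only controls, all at the same low serum level. Once validated, the defined media alone provide the paracrine comparison, although conclusions extend only to their ingredients.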